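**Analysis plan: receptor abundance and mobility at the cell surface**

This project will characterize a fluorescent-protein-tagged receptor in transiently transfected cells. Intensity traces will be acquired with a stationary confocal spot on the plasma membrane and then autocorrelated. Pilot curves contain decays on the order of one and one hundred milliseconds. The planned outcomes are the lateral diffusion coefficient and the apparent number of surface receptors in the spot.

We will fit G = P·[(1 − f)·M + f·C]/N + G∞. Membrane diffusion is M = 1/(1 + τ/τslow), and intracellular diffusion is C = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))], with calibrated axial ratio s. Photophysics, P = 1 − T + T·exp(−τ/τT), will start from τT = 5–10 µs.

Because the spot extends into the cytoplasm, assigning the millisecond decay to blinking could count internal, membrane-bound receptors as surface molecules. Before batch fitting, we will therefore double the pinhole diameter on several cells. A longer τfast will support diffusion, while an unchanged value will be modeled as photophysics.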